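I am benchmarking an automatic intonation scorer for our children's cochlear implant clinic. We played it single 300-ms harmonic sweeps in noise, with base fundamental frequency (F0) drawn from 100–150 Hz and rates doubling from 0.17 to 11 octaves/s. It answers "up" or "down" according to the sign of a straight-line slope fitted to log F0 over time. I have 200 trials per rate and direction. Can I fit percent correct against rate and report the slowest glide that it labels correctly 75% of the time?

Yes, that analysis suits these data. Single-sweep labeling causes trouble when the listener lets overall pitch height influence the answer. People tend to call high sounds "up" even when F0 is randomized, which is why they are better tested by picking the odd sweep among several that share a range. Your scorer, however, decides from the sign of a slope. Moving a sweep higher adds a constant to log F0, which changes the intercept and leaves the slope alone. Height has no place in its decision rule, so keep the trials you have.

1. Count correct answers at each rate, pooling rises and falls to give 400 trials per point. Because the directions are equally frequent, chance is 50%.

2. Fit a Weibull function by binomial maximum likelihood, using P(r) = 0.5 + (0.5 − λ) × [1 − exp(−(r/α)^β)]. Here r is the rate, α locates the curve, β sets its steepness, and λ is the shortfall from perfect performance at the plateau. Estimate λ, since noise may cause occasional tracking failures.

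3. Plot the observed proportions and the fitted curve on a log rate axis. Confirm that the curve follows the points and that your rates bracket 75% correct. If the scorer already exceeds that at 0.17 octaves/s, add slower sweeps instead of extrapolating.

4. Solve for the threshold, which is α × [−ln(1 − 0.25/(0.5 − λ))]^(1/β). If the curve never reaches 75%, report that no threshold was measurable.

5. Resample trials within each rate and direction about 2,000 times, refitting each time. Take the 2.5th and 97.5th percentiles of the thresholds as a 95% confidence interval.

6. Report the threshold in octaves/s with its interval, the criterion, the sweep duration, the F0 range and the noise level, since the benchmark applies to those conditions.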